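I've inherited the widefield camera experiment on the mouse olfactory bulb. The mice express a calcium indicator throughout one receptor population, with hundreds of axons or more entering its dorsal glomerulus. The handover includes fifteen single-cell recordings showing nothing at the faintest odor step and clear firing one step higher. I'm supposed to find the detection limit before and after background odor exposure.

My camera adds noise, but it also sums hundreds of axons per presentation. Detectability scales as Δr√N/σ, the rate increase times the square root of axon count, over single-cell variability. Four hundred independent axons would give twenty times one cell's sensitivity, against about four for fifteen recordings. Shared breathing fluctuations will cut that, but the faintest step could still show.

I'll keep it, average whole-glomerulus ΔF/F across repeats, and compare with blanks and stronger steps. I also need spike dose-response curves under both conditions, since adaptation can lower firing while sparing terminal calcium.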